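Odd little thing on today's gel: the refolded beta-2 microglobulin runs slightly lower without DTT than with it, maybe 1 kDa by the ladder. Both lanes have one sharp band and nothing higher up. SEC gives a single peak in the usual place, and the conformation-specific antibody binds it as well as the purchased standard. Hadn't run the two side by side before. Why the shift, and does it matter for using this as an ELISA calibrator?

That shift is what you want to see, and it is no obstacle to using the protein as a calibrator. Beta-2 microglobulin has one internal disulfide, which holds much of the chain in a loop. Without DTT, the loop stays closed even in SDS, so the protein is more compact and runs a little faster. DTT opens it and slows the band down. The apparent 1 kDa reflects shape, with no meaningful change in mass.

One sharp, shifted band suggests that oxidation is essentially complete, and nothing higher up means no detectable disulfide-linked oligomers. Together with the SEC and antibody results, that is good evidence of a properly folded monomer.

I would go ahead, with the usual preparation for any new calibrator:

- Measure the stock by A280 against its own buffer, using the extinction coefficient for your exact construct, since any error here carries into every result.
- Run a full dilution series beside the purchased standard and check that the curves are parallel. If there is a consistent offset, assign your value against that standard to keep old and new results comparable.
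- Check that a couple of real samples dilute in parallel too, and that a spike recovers at roughly 80 to 120%.
- Freeze single-use aliquots at minus 80 °C in low-binding tubes, and make working dilutions in assay diluent containing carrier protein to limit adsorption.

Keep today's gel image as a reference for future batches. When you repeat the comparison, leave an empty lane between the samples, because DTT can diffuse sideways and give a misleading doublet or slanted band.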